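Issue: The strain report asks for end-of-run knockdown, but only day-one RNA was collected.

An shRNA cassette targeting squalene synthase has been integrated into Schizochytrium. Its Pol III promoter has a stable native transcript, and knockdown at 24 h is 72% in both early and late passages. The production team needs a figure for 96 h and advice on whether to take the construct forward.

Reporting 72% would probably exaggerate repression at harvest. Knockdown by shRNA diminishes during a Schizochytrium fermentation even when the promoter's native transcript stays level. Passage stability only compares cultures of one age, and neither slow growth nor long-lived silencing complexes can be relied on to hold the effect. A possible cause is that the host lacks RNA-dependent RNA polymerase (RdRP), which amplifies silencing.

1. Check the strain for a native or introduced RdRP. If there is none, expect a decline.

2. Lower the reported figure, which is the most important correction. Adding an RdRP brings back about 20% at 96 h, so start from K(96) ≈ K(24) − 0.20, where K is fractional knockdown. Treating the gain as relative gives K(24)/1.2, which also avoids negative answers for weak constructs. Report approximately 52–60% and label it an estimate.

3. Test losses of 5–35 points, a subjective range that here means 37–67% knockdown. In any flux model, let squalene synthase capacity recover with time. If the decision varies across the range, wait for late data.

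4. When possible, collect RNA at about 24, 60 and 96 h from three independent transformants and the parent. Compute K(t) = 1 − R_shRNA(t)/R_parent(t), where R is normalised target abundance, and replace the estimate.

5. If repression must last, follow the same construct with and without an added RdRP, such as the fission yeast enzyme, through the entire run.

6. To tune its depth, pair several promoter strengths with several target positions. Promoter strength usually offers the wider range. Rank the candidates during the production phase.

The evidence for the size of the discount is thin, and the benefit of RdRP does not prove why silencing fades. Some constructs lose little. Obtain a time course before using these numbers for another species, an RdRP-containing strain or CRISPR interference.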